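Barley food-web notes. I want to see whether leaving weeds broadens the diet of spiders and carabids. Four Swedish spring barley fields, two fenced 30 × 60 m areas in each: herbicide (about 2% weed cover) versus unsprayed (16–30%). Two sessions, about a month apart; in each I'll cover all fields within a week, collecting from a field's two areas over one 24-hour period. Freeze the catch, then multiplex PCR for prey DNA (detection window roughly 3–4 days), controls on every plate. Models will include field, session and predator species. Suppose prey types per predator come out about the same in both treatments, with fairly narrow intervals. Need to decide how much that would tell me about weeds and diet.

The number of prey types detected reflects both recent feeding and how long DNA survives in the gut, so temperature could in principle hide a dietary difference. Weather differences between days cannot readily do so here, because each field's two areas are sampled over the same 24 hours and field and session are in the model.

Weeds could still cool the ground within a field. However, both treatments lie under barley, and the extra cover would probably change mean temperature by roughly a degree or less. That might alter digestion rates by around 10%, too little to conceal a large dietary change. Slower digestion under weeds would also increase detections, while reduced activity would partly offset this. An almost exact cancellation of substantial diet broadening is unlikely.

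Movement between treatments could blur the contrast, but fenced 30 × 60 m areas and a detection window of 3–4 days mean that most detected meals should be local, despite some ballooning or flight.

The result would therefore be informative evidence that raising weed cover from about 2% to 16–30% did not appreciably increase the number of assayed prey types recently eaten per predator in these fields and periods. The upper confidence limit, with treatment assessed at the plot level, states how large an increase remains plausible. Equal counts would not establish identical diets, since predators could swap one prey for another or eat different amounts, and the panel cannot see untargeted prey. Prey-specific detection frequencies from the same data would address swapping.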